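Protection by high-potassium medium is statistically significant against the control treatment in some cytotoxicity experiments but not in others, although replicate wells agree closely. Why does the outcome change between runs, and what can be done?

Most likely the strength of killing varies between runs, and testing each run separately turns that variation into apparently conflicting verdicts. Replicate wells share the same cells and solutions, so their agreement shows only technical precision. These are the causes I would consider, in order:

1. The challenge varies. Weak killing leaves little to protect against, while overwhelming killing can overrun partial protection. Standardize target density, passage range and the age or batch of the killing agent or effector cells. Aim for 40 to 60% control death, using two or three doses in each run.

2. The statistics use the wrong replicate. Tight wells can make trivial differences significant, and a significant run need not differ from a nonsignificant one. Average the wells, then compare conditions across all independent runs with a paired test or mixed model, reporting the effect and its confidence interval.

3. Potassium delays death. A fixed endpoint then catches protection on slow days and misses it on fast ones. Follow dye uptake over time and compare the area under the curve or time to half-maximal killing.

4. The media differ. Adding KCl raises osmolality, while leftover medium and effector suspensions dilute the potassium. Replace NaCl with equimolar KCl, check pH and osmolality, prepare all additions in the matching medium, and fix preincubation at about 15 minutes. Give each medium its own spontaneous and maximum lysis controls.

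The quickest check is to plot paired control and high-potassium means from every existing run, ordered by control killing. Similar differences throughout suggest a purely statistical problem, protection that vanishes at the extremes suggests dose or timing, and failures clustered by batch implicate the reagents.

If your control is added NaCl or choline chloride, also compare it with no addition. Around 50 mM of either can block much of the killing by amoebae, leaving little difference from KCl, though they may be inert with other triggers. If yours protects, titrate each salt from about 1.5 to 50 mM added and compare half-inhibitory concentrations.

Then plan a fixed set of about five or six runs, with acceptance criteria based only on the controls. If protection remains doubtful, titrate potassium from its basal level to 130 mM. A flat response under moderate killing argues against a major role for potassium efflux.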